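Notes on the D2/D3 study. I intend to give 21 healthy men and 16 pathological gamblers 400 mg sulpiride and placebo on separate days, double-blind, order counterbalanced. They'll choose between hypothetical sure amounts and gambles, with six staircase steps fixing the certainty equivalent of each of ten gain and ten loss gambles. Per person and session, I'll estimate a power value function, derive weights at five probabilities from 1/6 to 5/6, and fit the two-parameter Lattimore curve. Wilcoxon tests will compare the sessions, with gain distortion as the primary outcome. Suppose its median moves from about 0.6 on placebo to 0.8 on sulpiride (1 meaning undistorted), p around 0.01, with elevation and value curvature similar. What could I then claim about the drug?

Let's translate the parameter back into weights. With elevation near one, moving from 0.6 to 0.8 takes the weight of 1/6 from about 0.28 to 0.22, and that of 5/6 from about 0.72 to 0.78. Long shots are overweighted less, and likely wins are underweighted less.

Could our equations manufacture that? The power function and Lattimore curve are approximations, so the absolute values depend on them. But we apply the same forms to each person in both sessions, and a stable misfit largely cancels. To create this shift, the drug would have to change value in a way that the power function misses and that mimics opposite movements at the two ends of the probability range, while fitted curvature and elevation stay similar. That is unlikely. Over 1/6 to 5/6, other usual weighting curves also have much the same shape, so they should give the same direction. Plotting the five weights would make this visible.

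Could sedation just make choices noisier? Careless answers would tend to scatter certainty equivalents or pull them towards the middle, flattening the curve. We see steeper, more linear weighting, so this is a poor explanation.

We can therefore claim that a single 400 mg dose of sulpiride reduced probability distortion for hypothetical gains in this pooled sample, without a detectable change in elevation or value curvature. That supports a role for D2/D3 signalling in probability weighting. It does not by itself establish an effect on losses, a difference between gamblers and controls, or a treatment benefit.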